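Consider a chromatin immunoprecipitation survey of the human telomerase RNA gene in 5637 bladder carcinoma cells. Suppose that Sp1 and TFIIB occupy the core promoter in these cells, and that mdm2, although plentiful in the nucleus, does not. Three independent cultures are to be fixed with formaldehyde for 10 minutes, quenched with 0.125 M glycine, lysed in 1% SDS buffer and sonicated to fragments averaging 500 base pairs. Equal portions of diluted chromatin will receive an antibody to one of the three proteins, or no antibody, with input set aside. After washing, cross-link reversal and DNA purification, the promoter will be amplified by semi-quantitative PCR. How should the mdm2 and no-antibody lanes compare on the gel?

Your mdm2 lane depends on how much promoter DNA comes down without specific binding. Antibodies can carry along some cross-linked chromatin, and an abundant nuclear protein can be fixed to DNA by chance. A no-antibody sample measures only sticking to beads and tubes, so it could slightly underestimate that background.

To mimic occupancy, though, this carryover would have to approach the recovery with Sp1 or TFIIB, which is typically several times background or more. Ten minutes of fixation followed by quenching, SDS lysis, shearing to 500 base pairs and washing gives little reason to expect that. Chance mdm2 contacts would also be spread across the genome, leaving very little at this promoter. Excessive PCR cycling could make traces look substantial, so read the gel at a cycle number where input dilutions still give graded bands.

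You should expect the mdm2 and no-antibody lanes to look much alike, both blank or very faint, while input, Sp1 and TFIIB give clear bands. A marginally stronger trace with the mdm2 antibody would still be compatible with background and would not indicate promoter occupancy.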